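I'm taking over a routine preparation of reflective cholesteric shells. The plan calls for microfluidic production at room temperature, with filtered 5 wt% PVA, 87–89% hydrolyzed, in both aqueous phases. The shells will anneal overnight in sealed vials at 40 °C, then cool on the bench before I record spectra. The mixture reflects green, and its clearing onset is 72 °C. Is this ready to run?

There's a warming and cooling step, so I should ask whether the liquid under the stabilizer changes phase. When it does, a coating that was adequate beforehand may let go.

For this PVA, the danger is the return from isotropic to cholesteric, which can burst shells within seconds. Expulsion of acetate groups by the reordering liquid is one unproven explanation. If we were clearing the shells, I'd want at least 98% hydrolysis, accepting that the anchoring switch near clearing would mostly vanish.

But our highest temperature is 32 K below the onset. The shells never become isotropic, and they don't approach the last couple of kelvin where this grade changes their anchoring. Partially hydrolyzed PVA works for shells that stay cholesteric, and annealing within that phase is the way to get uniform reflection. I'll make the solutions as written, anneal at 40 °C, let the vials cool and take the spectra.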